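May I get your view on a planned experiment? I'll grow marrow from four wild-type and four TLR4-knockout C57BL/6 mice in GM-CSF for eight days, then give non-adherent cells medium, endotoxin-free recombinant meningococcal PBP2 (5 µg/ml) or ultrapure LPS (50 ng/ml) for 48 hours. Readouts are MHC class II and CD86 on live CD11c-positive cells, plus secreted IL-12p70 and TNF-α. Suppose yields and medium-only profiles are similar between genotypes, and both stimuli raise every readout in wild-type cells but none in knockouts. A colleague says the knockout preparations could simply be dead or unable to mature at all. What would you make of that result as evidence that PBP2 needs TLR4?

Let me see whether my objection holds up. If the knockout cultures were dead or dying, I'd expect poor yields and few live CD11c-positive cells, yet yields and resting profiles match wild type, and the markers are read on live cells. Could they be alive but unable to mature? Their failure with LPS can't tell me, since that is expected without TLR4, and a CpG well would demonstrate their competence directly. But I would need a general defect in all four preparations that spares growth, differentiation and baseline phenotype while abolishing both surface and cytokine responses. Deleting TLR4 doesn't do that. GM-CSF differentiation doesn't require it, and the signalling machinery used by other receptors remains intact. A culture mishap is also unlikely to pick out exactly the four knockouts.

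The wild-type cells show that both stimuli are active, and endotoxin-free PBP2 removes the obvious alternative TLR4 agonist. So I'd drop the objection and take this as good evidence that PBP2 needs TLR4 to mature these cells and induce IL-12p70 and TNF-α.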